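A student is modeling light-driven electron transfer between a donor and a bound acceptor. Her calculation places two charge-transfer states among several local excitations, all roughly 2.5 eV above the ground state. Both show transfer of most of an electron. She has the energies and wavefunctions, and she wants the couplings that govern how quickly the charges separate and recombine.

**1. Can she treat recombination pairwise, given the distant ground state?**

She cannot assume so. Two-state fragment charge difference uses |V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²], with Δq the donor-minus-acceptor charge matrix. Neighboring states can contaminate Δq₁₂, and a large ΔE magnifies the error. Even fairly pure states can have recombination couplings overstated 30- to 100-fold, whereas separation couplings stay within about threefold in either direction.

**2. What should she calculate?**

She should construct Δq across the ground state and all low-lying excitations, including bright ones, and diagonalize it. Eigenvalues near 0 define the neutral block, and those near ±2 define charge-transfer blocks. She then rotates the adiabatic Hamiltonian into this basis and rediagonalizes each block. The remaining off-diagonal elements are the couplings.

**3. How can she tell whether this matters for her complex?**

Findings differ among laboratories, so those factors cannot serve as corrections. She should include higher states until the couplings converge, compare them with pairwise values, and test the resulting rates against experiment.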